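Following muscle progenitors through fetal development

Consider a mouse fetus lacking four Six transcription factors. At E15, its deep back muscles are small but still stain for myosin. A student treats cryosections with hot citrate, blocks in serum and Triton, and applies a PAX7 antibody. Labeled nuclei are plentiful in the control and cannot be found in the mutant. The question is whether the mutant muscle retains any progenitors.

An antibody count includes only cells whose signal crosses a threshold. Losing upstream regulators can push PAX7 below that threshold without eliminating the cells, so sensitivity must be established in the mutant.

Before blocking, give mutant sections 10 minutes in acetone at −20°C and another 10 drying in air. Because the benefit is poorly characterized, evaluate acetone, citrate and their combination on adjacent sections, checking background without primary antibody. Stain both genotypes by whichever method best exposes mutant nuclei. Until detection is demonstrated in mutant muscle, zero means only "not detected."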